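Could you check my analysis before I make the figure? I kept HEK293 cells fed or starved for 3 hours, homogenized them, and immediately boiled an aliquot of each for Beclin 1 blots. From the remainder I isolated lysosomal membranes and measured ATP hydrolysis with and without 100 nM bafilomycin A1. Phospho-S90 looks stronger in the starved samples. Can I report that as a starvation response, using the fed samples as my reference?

Yes, use the fed samples. Bafilomycin compromises that reference when living cells are exposed to it, because it can raise S90 phosphorylation even in full medium, probably through oxidative stress. In your experiment it touched only isolated membranes, after the blot aliquots had been boiled, so it cannot have affected those bands.

Divide phospho-S90 by total Beclin 1 in each lane, then divide each starved value by its matched fed value. Report that fold change with its spread across independent preparations. You need no additional control for the drug.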